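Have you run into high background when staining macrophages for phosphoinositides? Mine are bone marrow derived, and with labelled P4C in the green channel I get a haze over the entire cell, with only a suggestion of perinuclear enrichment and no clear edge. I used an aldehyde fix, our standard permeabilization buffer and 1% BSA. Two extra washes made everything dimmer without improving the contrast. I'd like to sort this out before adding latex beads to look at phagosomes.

My best bet is the permeabilization buffer. If it contains Triton or NP-40, it will extract PI4P and leave mostly nonspecific staining, which fits with washing dimming everything equally.

Fix for 20 minutes in 4% methanol-free formaldehyde plus 0.2% glutaraldehyde, prewarmed to 37°C, and quench with 50 mM ammonium chloride. Block, permeabilize and stain together for 45 to 60 minutes on ice, with 5% BSA, 0.5% saponin and about 500 nM probe in PIPES buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl2, pH 7.2). Wash briefly three times in cold buffer and postfix in 2% formaldehyde, ten minutes on ice and ten at room temperature, so the probe stays put.

With P4C, that should give you the Golgi, endosomes and cell edge together, without the separate digitonin protocol that PI4P antibodies need for the Golgi. Macrophages may differ, so check once with Golgi and surface markers.

The next suspect is excess probe or free dye. Desalt the labelled P4C, spin it hard for ten minutes and try your current concentration alongside threefold and tenfold dilutions.

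The third is autofluorescence, which is strong in macrophages in the green channel and worse after glutaraldehyde. A far-red label is the best cure, and fresh sodium borohydride at 1 mg/ml reduces the glutaraldehyde contribution.

You can separate these in one run by comparing your buffer with cold saponin across the three probe concentrations, plus an unstained coverslip for each fixative, all at the same exposure. Haze without probe means autofluorescence, better contrast on dilution means excess probe, and a Golgi and edge that appear only with saponin mean extraction. Confirm specificity with 10 µM phenylarsine oxide for 15 minutes before fixation, which should deplete PI4P. If staining stays poor, lentiviral GFP-2xP4M avoids permeabilization altogether.

When you add beads, use nonfluorescent ones and stain some without cells, since latex adsorbs protein. Take samples from about 5 to 60 minutes, because PI4P leaves phagosomes soon after sealing and returns as they mature.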